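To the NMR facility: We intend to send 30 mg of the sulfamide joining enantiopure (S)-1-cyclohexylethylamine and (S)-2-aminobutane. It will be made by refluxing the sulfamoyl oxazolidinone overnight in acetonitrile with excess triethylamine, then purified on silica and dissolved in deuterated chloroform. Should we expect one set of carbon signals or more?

Reply: Lengthy heating with a reagent can affect sites besides the target and multiply the products, so I checked your stereocentres. Sulfamides made this way from α-amino esters can emerge as diastereomer mixtures with doubled signals, and for those we suggest base-free sulfamoyl chloride formation followed by a quick, cold coupling.

That scrambling probably depends on a neighbouring carbonyl making the stereocentre's hydrogen acidic. Your stereocentres do carry hydrogen, but their other neighbours are just nitrogen and alkyl groups. Such C–H bonds are far too weakly acidic for triethylamine, even at reflux.

Expect one diastereomer and one set of signals. Run the synthesis as written, and submit the sample for our standard proton and carbon experiments.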